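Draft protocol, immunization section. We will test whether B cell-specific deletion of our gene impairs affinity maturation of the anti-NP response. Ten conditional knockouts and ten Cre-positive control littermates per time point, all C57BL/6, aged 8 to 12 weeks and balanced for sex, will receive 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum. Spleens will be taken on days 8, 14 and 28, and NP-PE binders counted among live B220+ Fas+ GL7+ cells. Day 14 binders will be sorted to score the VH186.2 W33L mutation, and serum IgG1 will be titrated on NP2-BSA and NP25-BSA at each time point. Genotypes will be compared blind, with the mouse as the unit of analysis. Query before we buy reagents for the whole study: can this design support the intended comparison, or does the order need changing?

I would start with whether these mice will make the response your assays assume. An NP-specific B cell meets a multivalent hapten on a foreign protein, takes it up and presents ovalbumin peptides for T cell help. Ovalbumin is not the strongest carrier in C57BL/6, but 100 µg in alum is an ample priming dose. The strain also carries the Igh b haplotype, whose anti-NP response is dominated by VH186.2, with W33L raising affinity roughly tenfold. The antigen, strain and mutation therefore match.

Could nineteen haptens per carrier let weak binders compete so well that selection disappears? Avidity helps them enter the response, but inside germinal centers they still compete for limited antigen and T cell help, and this is an ordinary conjugation ratio. By day 14, W33L should be common enough in controls for a deficit to show. Germinal centers may be waning by day 28, but serum IgG1 then reflects their accumulated output.

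I also wondered whether the probe could mislead you. Some B cells recognize PE itself, but these mice never encounter PE, so few should fall in the Fas+ GL7+ gate. Sorting NP binders could miss the weakest clones and soften a genotype difference, yet your serum measurement is independent of that gate. And if the knockout simply makes a smaller response, the NP2 to NP25 ratio distinguishes antibody quality from quantity, while the cell counts and three time points help separate poor initiation from poor maintenance.

Finally, effects of Cre itself are covered by the Cre-positive littermates, and analyzing by mouse prevents related sequences from posing as independent observations. Ten per genotype at each time point is a reasonable size for a substantial defect, although a null result would not exclude a subtle one.

None of these concerns warrants a redesign. I am confident the design supports the intended comparison, so place the order as drafted.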